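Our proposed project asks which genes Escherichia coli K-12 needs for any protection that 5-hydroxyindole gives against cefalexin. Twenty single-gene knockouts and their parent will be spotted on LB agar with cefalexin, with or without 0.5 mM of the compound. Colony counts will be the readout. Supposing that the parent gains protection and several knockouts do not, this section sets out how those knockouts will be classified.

They will remain unclassified until tested at lower and higher doses. In Pseudomonas aeruginosa on ampicillin agar, mutants lacking oprM, mexB or ampC are unprotected at one indole concentration and protected at another. Whether our organism and compounds behave this way is an open question, but if they do, one dose would give us falsely required genes.

We will begin with the parent and one negative knockout, choosing cefalexin doses that leave similarly small, countable populations. Serial dilutions will go onto 0, 0.25, 0.5, 1 and 2 mM 5-hydroxyindole, with and without cefalexin, each concentration enclosed separately. We will lower the range if the compound alone impairs growth.

At 24 hours, we will divide each cefalexin count by the matching antibiotic-free count. Protection means reproducibly exceeding the fraction obtained without 5-hydroxyindole.

If protection appears at 0.5 mM, we will match inhibition for the remaining knockouts. If it appears only elsewhere, we will titrate every negative knockout. If only the parent responds, we will add 0.05 and 0.1 mM. We will classify a gene as required within this range only when all doses fail and restoring the gene rescues protection.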